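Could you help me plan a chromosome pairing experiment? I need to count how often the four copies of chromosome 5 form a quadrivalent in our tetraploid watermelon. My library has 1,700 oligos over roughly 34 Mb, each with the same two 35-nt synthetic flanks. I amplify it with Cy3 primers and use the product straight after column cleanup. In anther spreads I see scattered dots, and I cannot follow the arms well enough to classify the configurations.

The usual brightening step is to add two labelled secondary oligos, one per flank, but that fills only half your sites. Both PCR strands hybridize, exposing four different flanks.

Before counting quadrivalents, order four secondaries: both flank sequences and both reverse complements, each with Cy3 at both ends. Denature them with the probe and hybridize together overnight at 37°C. Although they can anneal to each other, expect brighter arms than with two. This is not established for your meiotic material, so first compare zero, two and four at one exposure.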